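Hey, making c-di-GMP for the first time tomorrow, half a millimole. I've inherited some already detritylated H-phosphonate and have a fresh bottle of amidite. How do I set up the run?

Follow the Gaffney and Jones one-flask route, keeping the acid and pyridine treatment even though the DMT is off. Your material is probably the triethylammonium salt, which may otherwise dissolve and couple poorly. Tonight, check it by phosphorus NMR.

Tomorrow, stir 0.5 mmol for 10 minutes in 12 mL of 3% dichloroacetic acid in dichloromethane with 90 µL of water. Add 0.73 mL of pyridine, concentrate and coevaporate three times from dry acetonitrile. Don't wash it, since the leftover pyridinium salt probably serves as your activator.

Check that it dissolves in 1.25 mL of dry acetonitrile under argon, then add 0.65 mmol of amidite in 3.75 mL. Confirm coupling by LC-MS after 10 minutes, topping up the amidite if needed. Add 0.27 mL of 5.5 M tert-butyl hydroperoxide, wait 30 minutes, quench with bisulfite and concentrate.

Detritylate for 10 minutes in 16 mL of 3% dichloroacetic acid in dichloromethane with 90 µL of water. Quench with pyridine and coevaporate with more, leaving 10 mL. Cyclize with DMOCP (325 mg) for 10 minutes, then add water (0.3 mL) and iodine (165 mg). After five minutes, pour into dilute bisulfite, add bicarbonate slowly and extract with ethyl acetate/ether. Concentrate and freeze it if you need to stop.

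Deprotect with tert-butylamine in acetonitrile (10 minutes), ethanolic methylamine (90 minutes), then triethylamine trihydrofluoride in pyridine/triethylamine (50 °C, one to three hours), evaporating between steps. Use plastic and HF precautions for that last one, then precipitate with acetone.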